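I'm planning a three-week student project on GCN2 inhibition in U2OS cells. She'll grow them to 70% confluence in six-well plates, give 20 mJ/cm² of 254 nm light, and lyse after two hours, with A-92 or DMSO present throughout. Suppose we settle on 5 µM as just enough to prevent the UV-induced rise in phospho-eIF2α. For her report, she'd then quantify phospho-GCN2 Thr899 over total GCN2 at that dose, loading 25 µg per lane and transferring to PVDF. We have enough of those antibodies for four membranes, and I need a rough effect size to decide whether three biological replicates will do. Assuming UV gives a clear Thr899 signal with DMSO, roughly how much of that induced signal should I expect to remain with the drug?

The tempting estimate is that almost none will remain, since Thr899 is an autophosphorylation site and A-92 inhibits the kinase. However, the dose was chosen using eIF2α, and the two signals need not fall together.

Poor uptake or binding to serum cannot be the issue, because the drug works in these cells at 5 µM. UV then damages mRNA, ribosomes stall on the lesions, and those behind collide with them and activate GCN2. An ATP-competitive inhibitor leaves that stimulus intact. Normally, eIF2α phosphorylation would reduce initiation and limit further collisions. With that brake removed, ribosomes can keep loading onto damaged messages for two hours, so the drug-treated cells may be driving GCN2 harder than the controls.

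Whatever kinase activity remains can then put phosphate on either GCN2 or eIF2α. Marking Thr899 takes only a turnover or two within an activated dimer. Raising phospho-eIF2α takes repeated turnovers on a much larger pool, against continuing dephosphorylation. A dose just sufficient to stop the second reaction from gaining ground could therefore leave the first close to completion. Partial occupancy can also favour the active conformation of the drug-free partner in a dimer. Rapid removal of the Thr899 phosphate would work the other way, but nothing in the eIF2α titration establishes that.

Nor does the titration exclude it, so the forecast turns on a rate that has not been measured. Slow removal could let a weakened kinase fill the site over two hours, whereas fast removal could leave it nearly empty. Both fit the stated facts, and argument cannot choose between them. What has been found in limited experiments with this inhibitor, and could not have been calculated, is that Thr899 phosphorylation can change very little at a dose that prevents the eIF2α response. The cause is unsettled, and not every laboratory finds the same thing.

The working expectation should be that much or most of the induced signal remains. Have her test this in your cells with one pilot membrane, comparing unirradiated and irradiated samples with and without 5 µM drug. Probe those lysates for phospho-eIF2α too, so that a strong Thr899 band cannot be mistaken for failed inhibition.

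Then use the other three membranes for three biological replicates at the same dose, and report the fraction remaining with its interval. Ordinary blot scatter could easily hide a small decrease with so few samples, so three will do for describing persistence, but the project should not depend on a significant reduction.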